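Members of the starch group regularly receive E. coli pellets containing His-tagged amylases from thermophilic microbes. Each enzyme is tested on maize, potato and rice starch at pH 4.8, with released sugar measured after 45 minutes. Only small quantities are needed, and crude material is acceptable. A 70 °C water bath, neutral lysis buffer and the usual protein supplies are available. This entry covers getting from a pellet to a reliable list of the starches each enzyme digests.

1. Calculate the requirement as mg = µM × mL × kDa / 1000, so that one batch covers every reaction.
2. Lyse for an hour at 37 °C in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF, then clarify.
3. Do not heat away host proteins by default. Material that remains soluble through neutral heating can largely precipitate in acid, giving false negatives. Evidence is sparse and comes from a different enzyme, so heating is allowed if a pilot passes step 7.
4. Bind to a little nickel or cobalt resin and wash with neutral buffer. This removes most host material without heat.
5. Elute at pH 7.4 with about 240 mM imidazole, then desalt at that pH. Acidic elution can reduce recovery, and EDTA would strip the calcium many amylases need.
6. Acidify only during reaction assembly. Measure the final pH, because the enzyme stock also buffers.
7. Before screening, hold an aliquot at assay pH, concentration and temperature for 45 minutes. Centrifuge, compare supernatant and pellet by SDS-PAGE, and confirm digestion of a known substrate. Gels run before acidification cannot reveal this loss.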